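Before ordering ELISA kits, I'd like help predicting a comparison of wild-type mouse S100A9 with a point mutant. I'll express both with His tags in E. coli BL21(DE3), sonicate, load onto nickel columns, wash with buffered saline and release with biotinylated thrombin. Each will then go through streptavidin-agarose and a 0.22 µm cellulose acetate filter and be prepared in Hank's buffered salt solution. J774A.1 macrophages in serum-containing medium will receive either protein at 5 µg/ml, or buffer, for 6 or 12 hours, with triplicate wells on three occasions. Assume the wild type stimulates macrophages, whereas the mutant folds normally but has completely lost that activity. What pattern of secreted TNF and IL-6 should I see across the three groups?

What reaches the cells depends on what travels with your protein. Sonicating E. coli releases abundant lipopolysaccharide, and none of your steps reliably removes it. Saline washes leave some on the protein and resin, streptavidin captures the thrombin, and endotoxin passes through a 0.22 µm filter.

As a rough estimate, such preparations carry 1 to 100 endotoxin units per microgram. At 5 µg/ml, that gives about 0.5 to 50 ng/ml of lipopolysaccharide. J774A.1 cells begin responding at roughly 0.1 to 1 ng/ml, helped by the binding protein in serum, and approach saturation at tens of ng/ml. The contaminant could therefore match or swamp S100A9's own activity, and your buffer control contains none of it.

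I would expect both wild type and mutant to raise TNF and IL-6 well above buffer, quite possibly to similar levels, with TNF strong by 6 hours and IL-6 higher at 12. The mutant would falsely appear active, and any difference could reflect contamination of each batch. Before running the ELISAs, remove endotoxin, for example with Triton X-114 column washes followed by thorough detergent removal, and measure what remains, aiming below about 0.01 units per microgram. Include polymyxin B and protease-digested protein controls. Only with clean preparations should the mutant fall to the buffer level while the wild type stays high.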